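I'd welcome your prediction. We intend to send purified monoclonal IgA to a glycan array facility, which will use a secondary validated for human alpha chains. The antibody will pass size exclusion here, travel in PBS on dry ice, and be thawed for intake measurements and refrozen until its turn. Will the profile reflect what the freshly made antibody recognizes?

Missing the IgA with an IgG-specific secondary would be the usual fear, but the facility has the right reagent.

However, the material will be stressed between its quality test and its use. Proteins can emerge from such treatment with new binding, probably owing to clumping or a partly opened fold. Your two freezes might thus add entries to the ligand list, which you would take for natural targets.

I can't say that this happens with IgA. With IgG, freezing without a stabilizer can yield false signals that look selective, and even size exclusion after thawing can miss the damage. Measure concentration, then add trehalose to 0.2 M or BSA to 1% before freezing, with a separate aliquot for intake. Also send a chilled, unfrozen portion and a deliberately freeze–thawed one in plain PBS. Spots that rise in the stressed portion mark likely artifacts. Trust the stabilized sample if it matches the unfrozen one on the array, especially at those spots.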